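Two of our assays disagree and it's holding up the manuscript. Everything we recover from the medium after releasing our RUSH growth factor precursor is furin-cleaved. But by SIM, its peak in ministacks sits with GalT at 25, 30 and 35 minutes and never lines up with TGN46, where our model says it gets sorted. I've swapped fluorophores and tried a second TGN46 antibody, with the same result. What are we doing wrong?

Probably just stopping too early, because the two results needn't conflict. Cleavage supports TGN passage but doesn't show where the precursor was sorted, and your swaps make a labelling artefact unlikely. I'd consider these explanations, in order:

1. Your peak blends two pools. RUSH cargo keeps arriving from the ER, so cis and TGN pools can blur into a peak near GalT. Extend to 45, 60 and 90 minutes, with cycloheximide, and see whether it passes GalT as the ER empties. Evidence for this is mixed, so check it for your cargo.

2. It crosses the TGN too quickly to build up. A brief visit won't move the peak. Release at 20°C for one to two hours to slow exit, then warm and fix every five minutes. A shift to TGN46 shows it can get there, although the block itself alters the Golgi.

3. The cargo leaves from the trans-Golgi. Furin cycles widely enough to cleave outside TGN46-positive membranes. Image live with GalT and look for carriers leaving as Golgi intensity falls. Add golgin-97 in fixed cells, since TGN46 doesn't represent every TGN domain.

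4. Cleavage happens after Golgi exit, at the surface or in the medium. Incubating precursor with cell-free conditioned medium tests for shed protease. Lysates containing almost entirely precursor won't settle it, since prompt export after TGN cleavage looks the same.

I'd start with the extended time course, blotting matched lysates and media and measuring total cargo per ministack as well as position and profile width, since broadening suggests mixed pools. Use nocodazole for both assays, since you may currently be comparing ministacks with intact ribbons.

If the peak stays with GalT, or TGN sorting is the central claim, do immunogold EM at about 30 minutes. Orient more than 15 stacks with GM130 and count gold in each cisterna and the tubulovesicular TGN beyond. Separate cis and TGN peaks would explain your SIM result.

Don't redraw the model yet. If late imaging, EM and cleavage agree, you can claim TGN passage. To publish now, say that the cargo moves through the stack and is processed and secreted, with TGN passage likely but not directly shown.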